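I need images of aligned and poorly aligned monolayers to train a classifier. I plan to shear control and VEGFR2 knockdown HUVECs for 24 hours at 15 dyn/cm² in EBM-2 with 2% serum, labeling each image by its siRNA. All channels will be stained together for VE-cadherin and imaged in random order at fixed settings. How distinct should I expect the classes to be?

Classifiers often learn batch artifacts, but your shared staining and randomized imaging guard against that.

The weak point is that a treatment stands in for a phenotype. That works only where the missing component is needed, and a need seen under one set of culture conditions can vanish under another. Your labels assume that losing VEGFR2 spoils alignment in this particular fluid. Expect instead two largely overlapping classes, with the "poorly aligned" folder full of aligned cells. The model would fail or learn something irrelevant.

In EBM-2 with 2% serum, VEGFR2 knockdown HUVECs align and elongate about as well as controls, although shear does phosphorylate the receptor in that medium. In M199, with or without growth supplements, the knockdown impairs both responses. This is one laboratory's finding, and it has no known mechanism.

Move both groups into M199 with 2% serum and antibiotics four hours before flow, keeping 15 dyn/cm². If you must stay with EBM-2, make the poorly aligned class by silencing Tie-2, which is required in either medium. Before training, verify each channel's label by fitting ellipses to over 500 cells from at least five fields.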